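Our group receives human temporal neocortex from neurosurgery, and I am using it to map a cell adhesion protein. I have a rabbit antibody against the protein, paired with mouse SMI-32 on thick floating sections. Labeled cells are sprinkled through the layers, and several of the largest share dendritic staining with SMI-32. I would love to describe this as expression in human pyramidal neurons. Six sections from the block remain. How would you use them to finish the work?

Spend them on finding out what those largest cells are. In monkey cortex, SMI-32 labels the dendrites of some big multipolar neurons as well as pyramids. They are probably interneurons, and although uncommon, they can make up all the overlap when a protein is absent from pyramidal cells. That warning comes from scant macaque observations without direct GABAergic confirmation, so your own sections must tell you whether it applies in humans.

Start with the slides you have. Look at the adhesion protein alone and ask whether its cells are generally multipolar while clear pyramids go unstained. If so, expect the big ones to be interneurons as well. Then take confocal stacks and connect each shared dendrite to a soma. You need a pyramidal cell body whose apical dendrite dominates and climbs toward the pia. Count a spray of similarly thick dendrites as multipolar, and set aside segments you cannot connect. Give size no weight, as SMI-32 favors large cells anyway.

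Use three spare sections for the most important new stain, your protein with neurogranin or CaMKIIα. If pyramidal neurons really express it, you should find it in cells bearing that independent marker. Choose a marker antibody raised outside rabbit so that your present antibody and conditions can stay the same. If you must switch the target antibody, make sure the big cells still stain before trusting any lack of overlap.

Use two more for GAD67 and parvalbumin, with the protein and SMI-32 if hosts and channels permit, and keep one in reserve. Positive GAD67 would let you say "GABAergic," whereas a negative soma leaves the question open.

For now, describe "large SMI-32-positive neurons of undetermined type," and resist "putative pyramidal." Claim pyramidal expression once both anatomy and the independent marker back it. If both go against it, write "multipolar neurons, probably interneurons," and if they conflict, say the identity is unresolved.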